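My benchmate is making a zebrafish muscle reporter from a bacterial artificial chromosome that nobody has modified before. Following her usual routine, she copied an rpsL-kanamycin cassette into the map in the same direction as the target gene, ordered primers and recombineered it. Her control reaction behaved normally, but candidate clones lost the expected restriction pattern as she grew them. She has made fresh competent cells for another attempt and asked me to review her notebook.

She should flip the cassette before repeating this design. Fresh cells will not help if its orientation destabilizes the intermediate in E. coli, which can happen even with a self-contained marker destined for removal. Human transthyretin tolerates the opposing direction where the matching one fails. That is only one locus, so reversal here is a test, and building both initially would have been safer.

She should swap the primers' cassette-binding segments, keep the arms, and re-pair her screening primers. A usable clone retains its digest and streptomycin sensitivity after retransformation and regrowth. The final reporter still follows the gene.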